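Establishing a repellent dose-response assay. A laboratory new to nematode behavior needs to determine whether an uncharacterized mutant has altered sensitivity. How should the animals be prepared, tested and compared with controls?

Use a drop avoidance assay, testing mutant and wild type side by side, blind to genotype.

1. Grow the mutant, its parental strain and a defective control such as osm-9 on OP50 at 20 °C, unstarved for at least two generations. Pick L4s the day before testing.
2. Transfer adults through an unseeded plate to shed bacteria, then rest them for 15 minutes on unseeded NGM. Keep time off food, plate dryness and room temperature consistent.
3. Prepare buffer alone and five or six concentrations. Glycerol at 0.1, 0.25, 0.5, 1 and 2 M is a reasonable pilot.
4. Using a fine capillary, place a tiny drop just ahead of a forward-moving worm without touching it. Score a reversal within four seconds of contact.
5. Test 20 to 30 worms per strain and dose, once each to avoid adaptation, on each of at least three days.
6. Fit logistic curves against log concentration, accounting for day, and compare EC50s and maximum responses with confidence intervals.

A shifted curve suggests altered sensitivity, whereas a lower plateau could also reflect poor movement, so check reversal to head touch. Before calling the mutant insensitive, test a low and a high dose at 10, 30, 45 and 60 minutes off food, with fresh mutant and wild-type worms each time. Some mutants lacking signaling inhibitors (RGS proteins) avoid quinine poorly at first but become hypersensitive later, though other genes and repellents may differ. Confirm any difference by outcrossing and rescue or a second allele. For volatile repellents such as octanol, time reversals to an odor-dipped hair instead.

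Practice on wild type first, until buffer gives few reversals and the top dose gives at least 80%.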